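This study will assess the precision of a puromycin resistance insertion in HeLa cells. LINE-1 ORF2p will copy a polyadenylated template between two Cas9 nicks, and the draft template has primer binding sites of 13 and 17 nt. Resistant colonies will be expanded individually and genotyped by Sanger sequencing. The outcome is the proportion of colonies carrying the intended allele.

We will score each junction separately as indel-free colonies over all colonies sequenced, including those with unexpected band sizes. The first-strand junction is the primary concern, because ORF2p prefers poly(A), tolerates mismatches and apparently primes on the tail. Resistance will not exclude these errors, which may affect half of the insertions made with a 13 nt site. We will therefore add a template with both sites at 30 nt, anticipating roughly 80% clean junctions at similar efficiency, and omit 50 nt sites, which can depress insertion. Because support for these lengths is narrow, our own accuracy and colony yields will decide the design.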